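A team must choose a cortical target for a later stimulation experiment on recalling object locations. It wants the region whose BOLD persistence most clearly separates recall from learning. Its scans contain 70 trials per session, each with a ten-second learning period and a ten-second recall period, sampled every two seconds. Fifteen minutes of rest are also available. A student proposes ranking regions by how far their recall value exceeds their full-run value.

**1. How does a value for recall arise?**

It comes from joining five volumes from each recall onset, in order, into 350 points. For detrended fluctuation analysis, demean and cumulatively sum this series, remove quadratics within windows of size s, and compute the root-mean-square residual F(s). Average F over sessions. The slope of log F against log s is the Hurst exponent, H.

**2. Why could the student's ranking select the wrong target?**

Joining brief segments generally raises task H towards that of segmented rest, whichever phase is used. The ranking could reward the region most affected by processing, while overlooking a strongly engaged region whose H stays low.

**3. What should determine the shortlist?**

Build the learning series identically, and join 70 shuffled five-volume pieces of rest. Fit all three over the same straight range of small scales. Rank regions by the size and reliability of their recall–learning difference, with segmented rest as the reference. The rise varies with design, so the team should measure it too. The ranking reflects short-scale structure and cannot guarantee a response to stimulation.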